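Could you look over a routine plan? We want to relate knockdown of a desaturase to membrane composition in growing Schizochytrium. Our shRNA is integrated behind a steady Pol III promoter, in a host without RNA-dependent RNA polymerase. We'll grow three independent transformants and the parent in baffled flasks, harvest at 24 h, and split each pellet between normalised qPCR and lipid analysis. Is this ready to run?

With any continuously applied treatment, I check whether its early strength is being assumed to last, because responses often subside. Cells under chronic mild stress, for instance, can show normal stress markers, possibly because feedback has quietened them. In Schizochytrium, shRNA knockdown weakens by 60–96 h despite a steady promoter, perhaps for want of that polymerase to amplify it. Forecasts for 96 h therefore need a provisional discount of about 20%, the amount that adding the enzyme recovers.

That error requires a gap between the time you measure and the time you describe. Your RNA and lipids come from the same 24 h pellet, and your question concerns growing cells, so there is no gap. Run it as written, calculate knockdown as one minus the transformant-to-parent transcript ratio, and report it undiscounted beside the 24 h lipid profile.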